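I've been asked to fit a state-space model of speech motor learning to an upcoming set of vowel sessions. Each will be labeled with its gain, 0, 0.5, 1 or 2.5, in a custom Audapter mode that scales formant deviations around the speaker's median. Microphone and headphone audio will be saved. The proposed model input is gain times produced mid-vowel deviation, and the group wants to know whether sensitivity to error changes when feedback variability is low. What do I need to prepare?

These sessions come from software that tracks formants and refilters speech as it is spoken, so each label records only a request. Gain 2.5 is delivered accurately on average, but gain 0 leaves about half the mid-vowel deviation, presumably because tracking and filtering add errors of their own. The proposed input would be zero on trials whose audio still contains deviation, which could distort the fitted sensitivity in the very condition we care about.

I need the heard formants first. I'll track F1 and F2 in both channels over 40–60% of each vowel, convert them with c = 1200 × log2(F / baseline median), and take D = sqrt(c1² + c2²). Then I'll calculate R = mean heard D / mean produced D for every speaker and gain, with gain 1 as the control. A blanket correction won't do, since speakers differ and I can't infer delivery at 0.5 from the other settings.

Before fitting, I'll specify exclusion of speakers with R of 1 or more under attenuation. I'll report R beside each label and drive the model with each trial's measured, signed headphone deviations.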